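In C. elegans lacking the developmental timing gene lin-42, the standard seam cell marker scm::gfp (wIs51) nearly erases the mutant's precocious alae. Alae are adult cuticle ridges made by the skin's seam cells. Essentially all unmarked lin-42(ox461) nulls form them early, at the third larval (L3) molt, but almost none carrying this marker do. Crossing in the marker and scoring as usual therefore makes a strong defect look almost absent.

Another integrated multicopy skin reporter, mlt-10::gfp (mgIs49), cuts the frequency to about a quarter. However, elt-5::his-24::mCherry (gaIs233) leaves it intact, so expression in the skin does not by itself predict interference. The cause is unknown. The extra promoter copies may soak up a factor needed for early alae, or making GFP in the skin may be responsible.

When you need a seam marker while scoring alae in these nulls, use gaIs233 instead of wIs51. Essentially all animals still form precocious alae, although a small effect on how complete the ridges are isn't excluded. For simply counting seam cells in wild type or this null, scm::gfp remains suitable, since both markers give the normal count of about 16 per side. A normal count thus says nothing about alae suppression. Neither does testing the reporter in wild type, which has no precocious alae to lose.

Suppression isn't established for other lin-42 alleles, lin-42 RNAi, other precocious mutants such as lin-14 or lin-28, or other multicopy skin reporters. Check each new combination, including gaIs233 in a different mutant, at the cost of scoring one extra strain.

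1. Grow marked and unmarked mutants side by side, ideally as sibling lines from one cross. Hatch them onto OP50 bacteria at low density at 20°C. Keep them fed, because starvation can also suppress the defect.

2. Pick at least 20 animals per strain at the L3 molt, enough to reveal large suppression. Stage lin-42 nulls by vulval invagination rather than by age.

3. Score alae as absent, partial or complete using differential interference contrast optics, which need no fluorescence. Compare both the fraction with any alae and the fraction with complete alae.

If the strains agree, large suppression is excluded and you can use the marker for that phenotype. If they differ, switch markers and check again, or score alae in the unmarked strain. Before crediting a gene with suppressing precocious alae in a marked strain, confirm the result without the reporter.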